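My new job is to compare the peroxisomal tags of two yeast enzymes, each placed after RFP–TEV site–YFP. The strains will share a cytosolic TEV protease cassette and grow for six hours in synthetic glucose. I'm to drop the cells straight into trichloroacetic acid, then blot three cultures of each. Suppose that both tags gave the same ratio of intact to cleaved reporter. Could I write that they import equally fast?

The usual fear would be cleavage during extraction, but the acid inactivates the protease before any extract is made.

What bothers me more is that I'd be inferring where a reaction happened from a sample with all its compartments mixed. That works only if the enzyme is confined to one of them. Wherever a carrier moves assembled complexes, an enzyme can slip across on the very molecule it is about to attack, and its products will look the same from either side.

The peroxisomal machinery is such a carrier. TEV probably gets in on the reporter and goes on cutting in the living cell, although its entry is an inference. My cleaved band would then combine cargo caught outside with cargo successfully delivered. The faster tag would lose its credit, and I could report a tie between tags that differ tenfold. So no, matching ratios wouldn't justify that sentence.

I need to follow RFP, which can enter only while joined to the tag and can't leave once inside. I'll photograph live cells on the confocal at 100×, using the same settings throughout, and let YFP define the peroxisomes. After removing background, mean red brightness in peroxisomes over that in cytosol gives B. Since peroxisomes occupy only about 0.85% of the cell, the imported fraction is roughly 0.0085B/(0.0085B + 0.9915). I'll claim similar speeds only if those fractions agree at a protease level that leaves measurable RFP in both compartments.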